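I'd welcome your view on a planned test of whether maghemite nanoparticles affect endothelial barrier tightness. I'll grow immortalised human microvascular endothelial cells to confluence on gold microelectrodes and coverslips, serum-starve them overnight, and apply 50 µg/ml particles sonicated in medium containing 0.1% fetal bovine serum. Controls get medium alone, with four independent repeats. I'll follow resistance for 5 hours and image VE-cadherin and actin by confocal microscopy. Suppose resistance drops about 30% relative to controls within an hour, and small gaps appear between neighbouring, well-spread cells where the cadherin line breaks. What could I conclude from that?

Particles settling on electrodes could in principle alter the electrical reading, but a deposit would not explain broken VE-cadherin lines on separate coverslips. The two methods agree, and small gaps can readily cause a 30% drop because current passes mainly between cells. Cell death or detachment would also lower resistance, but neighbours that remain attached and well spread point to junctional opening. Both groups share the serum starvation, so that does not explain the difference.

If the effect is consistent across your four repeats, you can conclude that these particles, at 50 µg/ml in low serum, rapidly loosen the endothelial barrier, with disruption of adherens junctions and opening of gaps between cells.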